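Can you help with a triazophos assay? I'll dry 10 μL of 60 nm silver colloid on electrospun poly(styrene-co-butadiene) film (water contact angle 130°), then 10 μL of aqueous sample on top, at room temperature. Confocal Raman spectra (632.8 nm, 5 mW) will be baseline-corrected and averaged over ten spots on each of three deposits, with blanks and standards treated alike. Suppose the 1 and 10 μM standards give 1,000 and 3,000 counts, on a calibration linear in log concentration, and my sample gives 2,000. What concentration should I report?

Surface-enhanced Raman signal comes mostly from molecules in the narrow gaps between silver particles. On a film with a 130° contact angle, the drops bead up and dry onto a small area, concentrating silver and analyte together. Intensity usually rises less than proportionally with concentration as the enhancing sites fill, which is why an empirical calibration against log concentration often works over a limited range.

The natural question with dried drops is whether uneven deposition makes the reading depend on where you focus. Individual spots will certainly differ. To bias the answer, though, the sample would have to dry or be sampled systematically differently from the standards, and yours are prepared and measured alike. You are also averaging thirty spectra over three deposits. As a rough illustration, 30% scatter between spots falls to about 10% for each ten-spot mean, and the separate deposits capture the remaining drop-to-drop variation. The unevenness therefore goes into your error bar and gives no reason to shift the estimate.

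Your calibration rises by 2,000 counts per tenfold increase in concentration, so with C in μM:

Counts = 1,000 + 2,000 × log₁₀(C)

For the sample, log₁₀(C) = (2,000 − 1,000)/2,000 = 0.5, giving C = 3.16 μM. A signal halfway between the standards corresponds to their geometric mean on this scale.

For the uncertainty, treat the three deposit means as your replicates, work out the interval in log concentration, including the calibration uncertainty, and convert back. It will be slightly asymmetric. For example, ±200 counts would correspond to about 2.5–4.0 μM.

**Report about 3.2 μM triazophos**, which is approximately 1.0 mg/L, in the solution you applied, multiplying by any dilution factor if you diluted it first.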